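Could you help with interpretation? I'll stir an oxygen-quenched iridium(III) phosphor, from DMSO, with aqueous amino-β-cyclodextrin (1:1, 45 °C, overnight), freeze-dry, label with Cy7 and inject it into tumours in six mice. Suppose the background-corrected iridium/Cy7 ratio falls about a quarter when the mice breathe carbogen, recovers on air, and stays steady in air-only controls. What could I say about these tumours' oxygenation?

Let's walk through what each ingredient does to the phosphor. Cyclodextrin dissolves it, but could also shield it from oxygen. To hide oxygen changes, that shielding would need to be nearly complete, and a β-cyclodextrin cavity can cover only part of a bulky iridium complex. A reversible fall of a quarter argues that oxygen gets in. Partial shielding would reduce sensitivity without creating a response.

Next we have the DMSO, warming, freeze-drying and labelling. Residual solvent and handling could change how much phosphor remains included, and Cy7 labels the host, so the dyes could separate in tissue. That matters for absolute calibration. However, separation, clearance or bleaching would give drift, with no reason to reverse when we switch back to air. The recovery and steady air-only controls show that these effects are small over our measurement.

Finally, carbogen itself changes blood flow and haemoglobin colour, which could affect the two channels differently and reversibly. We would need a 25% differential change to explain everything. For a typical red-emitting iridium complex, better-saturated blood absorbs less of the emission, tending to raise the ratio. Increased blood volume could push it down, but would probably need to be large to produce this fall. Optics may therefore alter the size of the response, while quenching remains its likeliest cause.

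We can reasonably say that carbogen reversibly raises oxygenation in the tumour regions the probe reaches and we can see. If the change is all quenching, the Stern–Volmer factor, one plus the quenching constant times oxygen tension, rises by about a third. That does not mean oxygen rose by 25%, and it does not tell us the baseline tension, whether the tumours started hypoxic, or whether unresponsive hypoxic pockets remain. Those claims would need a tissue-relevant calibration or an independent measurement.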